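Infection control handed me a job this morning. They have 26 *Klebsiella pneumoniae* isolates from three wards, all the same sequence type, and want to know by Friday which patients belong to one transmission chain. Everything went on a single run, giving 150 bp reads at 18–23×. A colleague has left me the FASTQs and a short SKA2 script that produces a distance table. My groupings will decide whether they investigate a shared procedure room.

Those groupings depend on small distances being real, so I should think about depth first. At k=31, my thinnest sample has k-mer coverage of at most 18 × 120/150, or about 14, before quality filtering takes its share. Unless the script overrides it, a k-mer needs five sightings in each of two isolates to be compared. Real differences will vanish, and I could link unrelated patients. A filtered alignment can lose most of its SNPs this way.

Could I just scale the distances up? No, that expectation comes from simulated alignments, and my pairs may behave differently.

I'll run `ska cov` at k=31, starting with the thinnest samples, and compare its suggested cutoff with the histogram's trough, favouring the trough for sensitivity. Then I'll redo `ska build` from the FASTQs with that `--min-count`, probably 3. I want `ska nk` totals near genome size and few missing sites per pair.

Even then, I'll allow for about one SNP in ten being missed. Any link that changes between thresholds gets checked by mapping, and my report will state depth and threshold.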